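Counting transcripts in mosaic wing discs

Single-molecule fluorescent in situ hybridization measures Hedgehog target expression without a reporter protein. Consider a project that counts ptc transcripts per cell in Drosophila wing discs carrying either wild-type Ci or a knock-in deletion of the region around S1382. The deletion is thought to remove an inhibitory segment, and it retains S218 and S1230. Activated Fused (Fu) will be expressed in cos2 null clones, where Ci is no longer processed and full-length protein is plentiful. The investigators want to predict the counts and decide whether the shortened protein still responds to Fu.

It is tempting to expect a large rise, since Ci is abundant and two familiar Fu sites remain. The site that was lost is the better guide. Without Cos2, activated Fu roughly doubles the activity of intact Ci, but it fails to stimulate variants missing a site cluster and often lowers their activity by one-third to two-thirds. This applies even to hyperactive deletions that respond strongly when Cos2 is present. Cos2 probably helps Fu work through an incomplete set of sites, although the inhibition is unexplained. Counting transcripts changes none of this biology.

1. Compare the deletion with all reported Fu sites, including S218, S286/T294, S1230 and S1382. Because S1382 is gone, predict unchanged or lower counts when Fu is added without Cos2.
2. Make the knock-in the only Ci source, with a dose-matched wild-type control in every background.
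3. Measure Fu-independent activity in cos2 clones and in discs lacking Fu kinase activity. An activating deletion may already be near maximal in the clones.
4. Make anterior smo clones and smo cos2 clones, each with and without activated Fu.
5. Divide transcripts per clone cell by transcripts per cell at the anterior-posterior border of wild-type discs from the same hybridization. Subtract activity without Fu from activity with Fu, and test the difference two-sided.
6. Confirm that Fu raises wild-type activity in clones lacking Cos2, which shows that the kinase works there.
7. Stain full-length Ci to separate activity from abundance. Score anterior Engrailed too, since ptc output can saturate and Engrailed can repress ci.
8. Compare the variant's border with and without Fu kinase activity before calling it unresponsive.

Evidence for the reversal is limited and rests on membrane-tethered Fu and ptc-lacZ, so check its size in your own counts. Confirm the role of S1382 with point mutants, and do not extend the reversal to normal border signaling or vertebrate Gli proteins.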